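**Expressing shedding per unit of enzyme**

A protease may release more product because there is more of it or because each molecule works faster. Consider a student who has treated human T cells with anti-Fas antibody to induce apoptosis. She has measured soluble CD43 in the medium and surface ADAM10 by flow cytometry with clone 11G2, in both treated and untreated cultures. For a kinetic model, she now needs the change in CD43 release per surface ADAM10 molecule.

Her denominator comes from 11G2 binding to apoptotic cells. This clone can nearly stop staining them while ADAM10 keeps cutting, probably because exposed phosphatidylserine pulls its epitope against the membrane. Dividing by that signal could greatly inflate activity per molecule.

She should sort intact annexin V-positive and annexin V-negative cells, surface-biotinylate equal numbers, and quantify captured mature ADAM10 on a denaturing immunoblot. After weighting these values by each culture's composition, she can divide the fold change in ADAM10-dependent release by the fold change in surface enzyme. Until then, the parameter is undetermined.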